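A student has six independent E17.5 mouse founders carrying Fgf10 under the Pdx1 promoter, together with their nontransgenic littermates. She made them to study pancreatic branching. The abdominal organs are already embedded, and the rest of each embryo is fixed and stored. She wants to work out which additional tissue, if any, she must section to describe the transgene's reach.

Late expression depends on which cells once activated the promoter and what became of them. Published maps describe normal development, in which faint lung PDX1 around E12.5 soon disappears. FGF10 maintains progenitors, however, so cells briefly making it can apparently persist, multiply and keep producing it. Secretion then spreads the effect. Lung therefore belongs among her expected sites, with malformation in roughly half of founders.

If each founder is affected with probability p, all n escape with probability (1 − p)^n. Six founders give about a 98% chance of at least one case.

Detection also depends on sampling. When just one of five lobes is affected, a randomly chosen lobe misses it four times in five. She should therefore section every lobe separately at several levels, locate transgene RNA by in situ hybridization, and use littermates as negatives. Recurrence across founders implicates the construct.

The frequency is approximate and the mechanism inferred, so she should co-stain for FGF10 and persistent PDX1. Other responsive foregut organs need checking too.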